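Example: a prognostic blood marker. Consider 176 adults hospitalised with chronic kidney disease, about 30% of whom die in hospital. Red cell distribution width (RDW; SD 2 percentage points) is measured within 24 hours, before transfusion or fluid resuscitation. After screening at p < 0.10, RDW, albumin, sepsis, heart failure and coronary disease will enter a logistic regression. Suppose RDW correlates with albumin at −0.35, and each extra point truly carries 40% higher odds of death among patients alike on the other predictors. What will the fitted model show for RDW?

Let's put the available information on the board. We have about 53 deaths for five predictors, which is adequate for a modest logistic model. The true RDW coefficient is the natural log of 1.4, or 0.34 per point. Across one standard deviation of two points, the odds nearly double, so we are looking for a substantial effect.

We might worry that RDW and albumin both reflect inflammation and nutrition, leaving the model unable to separate them. Squaring their correlation, however, gives only 12% shared variance. The variance inflation factor is about 1.14, which widens the standard error by 7%. We would need a correlation near 0.87 to double it. Nor does this overlap create a spurious effect: including albumin is how we separate its contribution, and our 1.4 is already defined among patients alike on it.

Now we can estimate precision. We multiply 176 by 0.3 by 0.7, then by the RDW variance of 4 and the unshared fraction of 0.88, getting about 130. One over its square root is 0.09. Allowing for the spread of patients' risks and some overlap with the other predictors, we get a standard error of roughly 0.10, putting the effect a little over three standard errors from zero.

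Could screening exaggerate it? That matters when a predictor gets through only in lucky samples, whereas RDW will pass almost every time. Ordinary small-sample bias may raise the coefficient by a few percent, which is well within its uncertainty.

So we expect RDW to remain a significant independent predictor, with an adjusted odds ratio near 1.4 per point and a 95% interval of roughly 1.15 to 1.7. The estimate will vary between samples, but roughly nine in ten such cohorts should reach p < 0.05.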